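Many processes work best when driven moderately, because harder driving brings competing effects into play. Grow very short water-loving chains on an implant, and you can prevent scar tissue. Let them grow unchecked, and you can get more scarring than with no coating, probably because the surface roughens.

Or shine a little ultraviolet light on certain environmental bacteria, and mutants become plentiful. Give twenty times as much and the response can vanish, probably because dead cells form no colonies. The mechanisms differ, but each treatment can be overdone.

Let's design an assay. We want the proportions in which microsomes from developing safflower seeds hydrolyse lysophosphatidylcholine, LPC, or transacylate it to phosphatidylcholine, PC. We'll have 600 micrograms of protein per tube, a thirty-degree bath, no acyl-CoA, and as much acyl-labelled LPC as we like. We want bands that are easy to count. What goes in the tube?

You may want to load in all the bilayer will bear, but that chooses the strongest drive, where the wanted output may already be falling. For chain growth or light, read LPC, and for protection or mutants, read PC. A large excess apparently yields mostly free fatty acid, concealing transacylation. That observation is poorly documented, and we don't know why it happens or where it begins.

So let the membranes set the dose. Measure their LPC, expecting around fourteen nanomoles per milligram, or 8.4 per tube, and add about seven. Get your bright bands from higher specific activity. Count diacylglycerol alongside PC, since it's probably PC that has moved one step further. And allow for the unlabelled pool when calculating amounts, which here means multiplying stock specific activity by seven over 15.4.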